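"The hormone is inactive" would be my first reading if angiotensin II failed to lower lipoprotein lipase mRNA in cultured rat visceral fat. I could easily be wrong. Tissue taken at lights-on doesn't respond, whereas midday tissue does, probably because it enters the dish with more of a relay protein.

My yeast reading has a similar twist. The metabolic inhibitor azide slows movement inside cells far less if they have first been rinsed in sugar-free medium, even with glucose restored. That protection is unexplained. In neither case do the conditions during the assay tell me what state the cells are in.

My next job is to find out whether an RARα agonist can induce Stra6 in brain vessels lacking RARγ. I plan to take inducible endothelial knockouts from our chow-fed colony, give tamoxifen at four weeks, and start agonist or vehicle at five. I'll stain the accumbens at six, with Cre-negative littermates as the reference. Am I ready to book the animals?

I too have described the test and ignored the lead-up. My equivalent of the collection hour or the rinse is a month of dietary vitamin A acting through RARγ. The resulting Stra6 lasts for weeks after deletion, probably as leftover protein. My vehicle-treated knockouts would look as though another receptor already compensated, and that high baseline could hide real induction.

Matching histories won't cure this. I need Stra6 low before I delete. I'll use vitamin A-free food from embryonic day 14 onward, track pup weights, and give 2 mg tamoxifen daily for three days at four weeks. At five, separate groups of each genotype will get vehicle, agonist or food with 14,000 IU/kg vitamin A. Before judging the agonist at six weeks, I'll confirm that refeeding restored Stra6 in controls and left it low in knockouts.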